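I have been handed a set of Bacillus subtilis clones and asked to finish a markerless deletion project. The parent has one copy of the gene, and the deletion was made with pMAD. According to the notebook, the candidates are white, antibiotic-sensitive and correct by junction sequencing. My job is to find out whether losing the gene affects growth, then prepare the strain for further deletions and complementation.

What do I need to be true before I trust a growth curve? The gene must be absent from the whole genome. So far I know about one locus and the vector's markers. A clone can pick up a copy elsewhere during construction, so the single-copy parent is no guarantee. If that copy were expressed, I might see normal growth and wrongly dismiss the gene.

I will colony-purify several independent candidates and mark their stocks provisional. First I will confirm the native deletion using primers outside both homology arms. Next I will test for vector backbone by PCR.

Then comes the reaction the notebook lacks, with both primers wholly inside the deleted sequence. These will find their template wherever it sits. I must keep them off the arms, the retained coding ends and anything shared with paralogs, or a true knockout could give a band.

Because I am looking for an empty lane, I need to show that the reaction could have worked. The parent must give the internal product, and the same candidate DNA must amplify an unrelated locus. My no-template tube must be blank.

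I will accept candidates with the right junction, no backbone and no internal product. A band could reflect a displaced copy, a mixture or contamination, so I will restreak, extract again and discard persistent positives. Growth curves come afterward.

I will repeat these checks after each later deletion and reconfirm them all in the final strain. For complementation at amyE, I will check insert size, backbone absence and neighboring ldh by PCR, since pDR111 integration can remove about 250 base pairs there.

I should keep this in proportion. The evidence for displaced copies is thin, with no established rate, mechanism or expression, and my PCR excludes only the segment it amplifies. If adequately deep genome sequencing already shows no reads from the deleted region, I can skip that reaction.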